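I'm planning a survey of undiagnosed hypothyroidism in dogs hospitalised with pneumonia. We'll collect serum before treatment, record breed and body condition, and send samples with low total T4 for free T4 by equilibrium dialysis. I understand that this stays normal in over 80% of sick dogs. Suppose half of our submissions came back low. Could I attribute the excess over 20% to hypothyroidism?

Look at who is in each denominator. Your background rate describes an unfiltered population, while your observed rate describes those left after a related screening test. Such screening concentrates abnormal results even when no additional disease is present, so subtracting one rate from the other can create an excess out of nothing.

Here the screen removes dogs with normal total T4, nearly all of which have normal free T4. Imagine that every dog is euthyroid, that a fraction t = 0.36 have low total T4, and that f = 0.18 have low free T4. If low free T4 occurs only alongside low total T4, and high results are rare, the normal proportion among your submissions is 1 − f/t, or 50%. You would report 30% hypothyroidism in a group with none.

So no, that conclusion wouldn't follow. Anywhere from 41% to 97% of sick euthyroid dogs with low total T4 can have normal dialysis free T4. Some laboratories see few low results and others many, and although measurement conditions can make a large difference, nobody has isolated the reason. Find out what yours sees in this subgroup, with the same kit and reference interval and similarly ill dogs.

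To count hypothyroid dogs, you need evidence from outside the illness. Repeat total and free T4 after recovery, two to four weeks after discharge. Count dogs whose results normalise as euthyroid, and investigate those that remain low.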